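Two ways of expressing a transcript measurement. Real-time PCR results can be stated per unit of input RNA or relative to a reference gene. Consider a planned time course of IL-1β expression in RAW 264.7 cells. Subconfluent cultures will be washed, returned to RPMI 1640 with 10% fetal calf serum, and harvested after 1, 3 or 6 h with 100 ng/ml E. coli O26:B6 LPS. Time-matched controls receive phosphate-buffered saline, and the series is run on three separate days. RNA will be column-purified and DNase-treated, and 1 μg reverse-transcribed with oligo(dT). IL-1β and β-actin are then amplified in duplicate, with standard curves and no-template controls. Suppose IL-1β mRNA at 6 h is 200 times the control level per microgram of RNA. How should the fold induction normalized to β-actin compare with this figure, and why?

Let's write down how the two figures are related. The normalized induction is the IL-1β fold change per microgram divided by the β-actin fold change per microgram. We have 200 on top, so all we need to know is whether LPS changes β-actin's share of the RNA.

It could do so a little, because activated macrophages spread and remodel their cytoskeleton. Much of that early remodeling uses existing protein, though, and β-actin mRNA is abundant and fairly long-lived. We would need a full doubling to bring 200 down to 100, or a halving to raise it to 400. Over six hours, a shift of roughly a few tens of percent is more plausible. Washing and fresh serum can also stimulate actin transcription, but our time-matched controls get the same treatment, so that cancels.

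Could the microgram itself change meaning as inflammatory transcripts accumulate? Total RNA is mostly ribosomal, and that pool turns over slowly, so even a large burst of cytokine messages barely alters it. Equal inputs should therefore contain similar amounts of β-actin message.

We should expect the β-actin-normalized induction to be about the same, roughly 200-fold, because both denominators stay nearly constant. We can see this directly in the planned data, where β-actin should cross threshold at similar cycles in treated and control samples. Normalizing mainly corrects small differences in RNA input and reverse transcription.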